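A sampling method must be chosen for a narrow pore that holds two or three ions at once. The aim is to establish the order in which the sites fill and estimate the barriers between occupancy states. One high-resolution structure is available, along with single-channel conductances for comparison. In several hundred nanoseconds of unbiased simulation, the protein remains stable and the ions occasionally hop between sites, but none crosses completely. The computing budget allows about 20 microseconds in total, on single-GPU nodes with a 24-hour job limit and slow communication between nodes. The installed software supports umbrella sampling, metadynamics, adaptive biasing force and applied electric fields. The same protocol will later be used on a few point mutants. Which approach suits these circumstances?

I would use multi-ion umbrella sampling along the ions' axial positions. It resolves coupled movements, and independent windows suit your nodes and job limit.

Map two ions first, adding the third only along accessible pathways, including entry from bulk. Start with 0.5–1 Å spacing, 5–10 kcal/mol/Å² and 5–10 ns per window, seeded from your unbiased run where possible. Confine bulk ions in a cylinder so that filling free energies refer to a defined concentration. Check side-chain torsions of site-lining residues, even those contributing only backbone, since rare flips can hide a stable occupancy. If one flips rarely, map each rotamer under restraint and compute the torsional profile at each occupancy.

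Allow about 7 µs for wild type, including independently seeded repeats, 9 for mutants and 4 for applied-field conductance checks, expecting only rough agreement with experiment.

If the three-ion pathway proves hard to locate, multiple-walker metadynamics explores better and needs only shared files. Applied fields alone become preferable if a pilot gives frequent crossings at modest voltage.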